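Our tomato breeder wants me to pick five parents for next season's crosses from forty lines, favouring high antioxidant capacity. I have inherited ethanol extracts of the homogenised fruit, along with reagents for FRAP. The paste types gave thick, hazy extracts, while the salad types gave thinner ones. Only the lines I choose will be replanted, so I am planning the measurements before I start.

Most people would rank the supernatants after centrifuging. Yet pulp can take reactive material down with it, and unequal losses could make me reject a good parent. Filtering first carries the same risk, and one correction factor cannot fix it. I will run FRAP on well-mixed, hazy aliquots, then filter through 0.22 μm nylon and read immediately, timing and treating standards and blanks identically. I do not know the loss in tomato, so I will compare both orders on thick and thin extracts before choosing parents.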